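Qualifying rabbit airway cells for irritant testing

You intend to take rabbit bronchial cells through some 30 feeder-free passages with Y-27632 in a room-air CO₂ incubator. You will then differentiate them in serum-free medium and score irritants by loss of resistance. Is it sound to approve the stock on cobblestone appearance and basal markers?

Resistance falls whenever a layer opens, whether or not an irritant is responsible. Pig airway cells expanded this way can look normal yet break up during differentiation, which expansion at 2% O₂ prevents. For rabbit cells, treat this as a possibility to test.

Grow parallel cultures from isolation at 2% and ambient oxygen, saving early vials. At the assay passage, differentiate both at ambient oxygen with 10 µM Y-27632, monitoring resistance and detachment for 21 days. Approve only stock that holds together and produces cilia and mucins.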